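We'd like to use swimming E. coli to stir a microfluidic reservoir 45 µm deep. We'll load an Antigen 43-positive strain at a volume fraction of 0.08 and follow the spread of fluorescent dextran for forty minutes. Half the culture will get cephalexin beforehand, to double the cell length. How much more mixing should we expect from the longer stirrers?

You are treating the cells as the same stirrers in two sizes. But a treatment that resizes an organism can also affect whether it separates from a neighbour after a collision, and a packed suspension supplies collisions continually.

For your cells this is a known problem with an unknown cause: cephalexin elongation can sharply raise aggregation through Antigen 43, even when single cells swim well. You might be comparing free swimmers with clumps, and choose a cell length for the wrong reason. I can't predict which way clumps would shift the mixing.

You may gain nothing even without them. In a nonaggregating strain, doubled length gives weaker collective motion at this depth and equal volume fraction, so I would tentatively expect less stirring.

First compare settling or microscopic clumping in both preparations at 0.08 over forty minutes. If Antigen 43 is aggregating them, delete its gene, flu, and make both sizes from that mutant. Before measuring dextran, verify that the untreated mutant retains the parent's collective motion and chemotaxis, and that the elongated one swims normally without clumping.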